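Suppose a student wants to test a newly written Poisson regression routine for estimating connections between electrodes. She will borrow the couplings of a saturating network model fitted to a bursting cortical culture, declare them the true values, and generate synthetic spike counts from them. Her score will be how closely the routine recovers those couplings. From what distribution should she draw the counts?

Simulated spike trains arise from two repeated operations: past counts set a mean λ, and a new count y is drawn around it. Since y joins the history, the distribution is part of the process being simulated.

Poisson draws have variance λ, and negative-binomial draws with shape r add λ²/r. In the saturating culture model, that addition curtails bursts. Dropping it gives frequent, lengthened bursts, and refitting under Poisson gives very few. Imitating the culture therefore calls for negative-binomial fitting and simulation, with the sampler and r kept together.

Here the couplings are only a known answer. The routine maximizes the sum of y log λ − λ, whose gradient sums (y/λ − 1) times the gradient of λ. This is the correct log-likelihood, up to a constant, when y given its history is Poisson. Her data must obey that assumption and need not resemble recorded bursts.

She should compute λ with the filters and nonlinearity her routine assumes, draw Poisson counts, feed them back, and score the recovered couplings as planned.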